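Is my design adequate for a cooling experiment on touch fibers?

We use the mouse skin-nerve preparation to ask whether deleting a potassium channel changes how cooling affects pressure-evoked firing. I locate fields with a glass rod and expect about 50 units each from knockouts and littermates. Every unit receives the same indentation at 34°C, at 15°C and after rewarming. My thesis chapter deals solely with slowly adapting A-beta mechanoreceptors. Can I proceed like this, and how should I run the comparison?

You can proceed, because a rod search suits this question.

There is a similar experiment in which it falls short. If you delete a channel and ask what cold sensitivity the skin retains, 50 mechanically located units can miss a small class of vigorous cold responders. A class absent from n units may still form about 3/n of the population, or 6% in a sample like yours, and missing it can make different genotypes look alike. In that case you would add a non-contact ice search from 33–35°C in every genotype.

Your chapter, however, is solely about slowly adapting A-beta mechanoreceptors. These are common and are defined by their response to pressure, so the rod leads you straight to the population you want to describe. Rare cold fibers have no place in your estimate. I would work as follows.

1. Record blind to genotype, with the same bath temperature, flow and probing routine throughout.
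2. Confirm that each field belongs to a single unit. Classify it by conduction velocity at the warm baseline and by sustained firing during a held indentation.
3. Accept every unit that meets those criteria, before you know how it behaves in the cold.
4. Ring the field and deliver your indentation at 34°C, at 15°C and after rewarming. Measure temperature at the skin and leave equal rest intervals.
5. Count any spikes evoked by cooling alone separately from those evoked by pressure, and log units that are lost or fail to recover.
6. Calculate each unit's change in pressure-evoked firing, then compare that change between genotypes with a model that groups units by mouse.

Report the difference with its confidence interval, and state it as a finding about slowly adapting A-beta fibers. A second search would cost animals and rig time without improving that answer.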